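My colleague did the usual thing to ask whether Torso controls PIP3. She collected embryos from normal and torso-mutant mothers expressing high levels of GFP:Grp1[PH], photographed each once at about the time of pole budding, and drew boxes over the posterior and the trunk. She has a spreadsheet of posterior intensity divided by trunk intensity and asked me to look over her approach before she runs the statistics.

The spreadsheet cannot settle her question. At high expression, this reporter can light up the poles without Torso and may cover more of them, perhaps because it binds other phosphoinositides once PIP3 runs low. Her boxes could conceal a decrease or turn it into an apparent increase.

Single photographs also mix stages. Normal buds have little Torso left, owing to Germ cell-less, and a mutant deficit visible at cycle 10 metaphase can be undetectable two and a half minutes earlier.

She should add a histone marker, mount embryos posterior down, and record stacks every 30 seconds, covering the five minutes up to that metaphase. After segmenting each bud in three dimensions, she should divide mean rim intensity by mean non-nuclear cytoplasm, using raw values. Averaging the buds gives one curve per embryo. She should plot the aligned curves and apply a Mann–Whitney test at metaphase, with true wild type as baseline and gcl mutants as the high control.

The polar persistence is a qualitative observation and the timing has modest support, so a second sensor would be a useful check.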